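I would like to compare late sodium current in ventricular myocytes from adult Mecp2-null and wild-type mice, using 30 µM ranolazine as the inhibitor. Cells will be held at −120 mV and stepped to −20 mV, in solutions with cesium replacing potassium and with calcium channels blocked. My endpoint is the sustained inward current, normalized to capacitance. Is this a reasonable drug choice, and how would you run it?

Yes, it is. Ranolazine causes trouble when the aim is to shorten the action potential of adult mouse ventricular cells. At 30 µM it lengthens APD90 despite inhibiting late current, and 10 µM eleclazine is the choice for that purpose. You are imposing the voltage and isolating sodium current, so action potential duration never enters your measurement. Ranolazine inhibits late current under those conditions.

1. Let the recording stabilize, then collect baseline sweeps.
2. Keep the holding potential and pulse frequency constant, since sodium channel block depends on both.
3. Apply ranolazine until the response levels off, watching leak and series resistance throughout.
4. Measure current in the same late window before and during exposure, and divide by cell capacitance.
5. Run vehicle recordings of equal length to account for rundown.

Compare both the baseline late current and its ranolazine-sensitive portion between genotypes. You have no reason to change inhibitors, so go ahead with 30 µM ranolazine.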